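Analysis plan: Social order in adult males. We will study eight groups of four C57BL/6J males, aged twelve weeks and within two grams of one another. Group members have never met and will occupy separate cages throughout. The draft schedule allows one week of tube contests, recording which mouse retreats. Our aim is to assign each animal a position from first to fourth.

Because tube contact alone is unlikely to settle ranks that quickly, we will add a preliminary resident-intruder phase. Every male will host each groupmate for 30 to 60 minutes, giving twelve encounters per group over about six days. Seven or more days of paired tube round robins will follow.

Our predictor of low rank will be an animal's fraction of the pair's defensive time, rather than aggression or weight. Since evidence across laboratories is inconsistent, we will test winner repetition against simulated coin flips and assign positions only after four consecutive round robins agree.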